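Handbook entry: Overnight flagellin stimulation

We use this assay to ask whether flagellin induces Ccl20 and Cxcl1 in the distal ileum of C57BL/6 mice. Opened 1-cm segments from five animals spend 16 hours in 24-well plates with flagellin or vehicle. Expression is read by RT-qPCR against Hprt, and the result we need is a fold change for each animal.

Take two RNA samples from every well, one from the detached villi and one from the remaining segment. Villi shed overnight can contain the whole measurable response, and normal Hprt values will not reveal their loss.

1. Pair flagellin and vehicle segments within each mouse by the presence of a Peyer's patch. Villi from patch-bearing pieces can react more strongly, so mismatches distort the comparison.
2. Chill the plate, remove each segment, and rinse it in cold PBS. Keep this rinse, which holds loose villi.
3. Combine it with the medium and a well rinse, using wide-bore tips so that fragments pass through.
4. Spin at about 500 × g for five minutes at 4 °C. These settings are unvalidated, so check by microscope and spin longer if villi remain suspended.
5. Lyse the pellet at once and homogenize the segment in another tube, because wall RNA would dilute a villus response.
6. Compare pellet yield and integrity between treatments, as flagellin could alter shedding.
7. Report 2^−ΔΔCq per mouse for each fraction and segment type, since the responding compartment varies with the stimulus.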